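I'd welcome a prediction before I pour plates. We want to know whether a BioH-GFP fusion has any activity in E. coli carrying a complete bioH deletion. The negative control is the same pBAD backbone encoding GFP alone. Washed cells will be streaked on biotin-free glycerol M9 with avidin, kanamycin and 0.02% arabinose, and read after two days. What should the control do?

An overexpressed negative control makes me ask whether the activity is gone or just reduced. In patch clamping, for instance, an anion chosen as too bulky to cross a channel still carries enough current to distort small signals. In your assay, an esterase with its catalytic serine replaced can grow when induced, because many poor catalysts together meet the tiny biotin demand.

For that to happen, there has to be an impaired esterase to overproduce. Your control encodes only GFP, and the chromosomal gene is gone, so arabinose has no remnant of BioH to amplify.

Expect the control not to grow. Pour the plates as planned, and take clear growth of the fusion strain over that control as evidence that the construct supplies some activity.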